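Peptides exposed to molar concentrations of triethylamine or tripropylamine pick up adducts, even when the reagent is newly bought or distilled. Treating the base as inert leaves you with unexpected mass spectral peaks that are easily misassigned.

Trace aldehyde in the amine condenses with the peptide, losing water. Triethylamine adds 26.016 Da, matching acetaldehyde, and tripropylamine adds 40.031 Da from propionaldehyde. On thinner evidence, trimethylamine adds 12 Da, probably from formaldehyde. The triethylamine adduct sits at the N-terminal end. The product may be a Schiff base or a cyclic imidazolidinone of the same mass. Adducts survive drying and acidic LC-MS, so don't count on workup to remove them.

This holds for digests and purified peptide in roughly 3–4.6 M amine at 37 °C, followed by drying. With tripropylamine, it happens in anhydrous DMSO as well as water. Other trialkylamines shouldn't be assumed clean. In general, a trace impurity in a concentrated reagent can outnumber a dilute analyte, so amine concentration and the particular bottle may well change the outcome. Adducts after buffer pH adjustment are only anecdotal, and their extent in dilute amine or triethylammonium buffers isn't established.

Whenever peptides contact a trialkylamine, search once for the matching shift on N-termini and lysines, and run a control with a non-amine base at the same pH. An adduct in both samples points to another aldehyde source. Recheck when the bottle changes or ages. Don't rely on proton NMR, which can miss aldehyde that headspace GC-MS detects.

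To prevent the adducts, scavenge the aldehyde first:

1. Mix 12 μmol n-propylamine with 179 μmol triethylamine or 131 μmol tripropylamine and enough water or anhydrous DMSO for a final volume of about 40 μL.
2. Leave the mixture for 20 minutes at room temperature.
3. Add 2 nmol peptide, and confirm in the resulting spectra that the adduct is gone.

This leaves no detectable adduct on angiotensin II. The chemistry should carry over to other peptides and to trimethylamine, but the same dose shouldn't be assumed sufficient. The cost is a roughly 6,000-fold excess of primary amine over peptide, so keep the scavenger out of amine-reactive labeling and coupling steps.

Digests that never contact a trialkylamine need no such precaution, and neither do analytes without aldehyde-reactive groups. Identifications from well-matched unmodified spectra remain valid, although those signals may be weaker.

If the adduct is absent or negligible under your conditions, carry on. If it matters, pretreat with n-propylamine. When you are labeling or coupling amines, try a non-amine base instead and confirm that the adduct is gone.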